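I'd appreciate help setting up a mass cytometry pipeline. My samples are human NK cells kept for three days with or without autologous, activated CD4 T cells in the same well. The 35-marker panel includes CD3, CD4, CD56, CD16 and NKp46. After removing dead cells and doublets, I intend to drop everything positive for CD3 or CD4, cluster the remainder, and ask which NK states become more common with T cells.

Skip that exclusion, because it could delete your main responding cluster. NK cells can take up CD3 during T cell contact and show low CD4, and metal-tagged antibodies detect borrowed protein just as fluorescent ones do.

Cluster all live singlets, then identify NK clusters by CD56 with NKp46 or CD16. Keep those whose CD3 and CD4 lie well below the T cells in the same sample, and treat clusters bright for both lineages as likely conjugates. CD4 transfer is inferred, so confirm identity with NK cells labelled before mixing in your next run.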